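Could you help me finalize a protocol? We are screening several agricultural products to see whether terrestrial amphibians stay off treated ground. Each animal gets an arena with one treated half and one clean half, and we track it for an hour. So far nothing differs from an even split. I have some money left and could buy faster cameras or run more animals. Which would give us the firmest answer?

Spend it on infrared lighting and record for about 24 hours. Animals may barely move at first, and a product that looks neutral for an hour can be clearly avoided over a day. Neither purchase you suggest fixes that. Your present results are inconclusive, however narrow their confidence intervals.

1. Score one position every 15 to 60 minutes across the whole day. Expect little change in the mean, but some loss of sensitivity to borderline effects.
2. Use more than 16 animals per product if you can.
3. Leave out a central boundary strip, then find each animal's 100 × treated time / (treated time + clean time).
4. Run Wilcoxon signed-rank tests against 50%, with false discovery rate control across products.
5. Make sure animals sampled both halves. Plot hourly and running occupancy, and lengthen the test if the estimate keeps moving.

Keep that last step, because this guidance rests on a single toad species on sprayed sand. Any avoidance you find may be weaker on natural soil.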